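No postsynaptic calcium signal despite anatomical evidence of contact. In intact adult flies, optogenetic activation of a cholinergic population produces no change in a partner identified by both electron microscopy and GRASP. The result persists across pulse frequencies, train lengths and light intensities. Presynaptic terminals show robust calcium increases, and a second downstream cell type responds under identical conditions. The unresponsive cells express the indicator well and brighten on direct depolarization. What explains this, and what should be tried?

My best bet is that the connection is real but masked by inhibition, which in an intact brain can silence one target while another responds. Your controls show that the upstream cells activate and the indicator works, but don't exclude this.

Image the dendrites at the contact site and average repeated trials. If they stay silent, bathe the brain for 15 minutes in 150 µM picrotoxin (blocking GABA-A receptors and glutamate-gated chloride channels) plus 50 µM CGP54626 (blocking GABA-B), then repeat. These doses are starting points, so also try raising picrotoxin to 300 µM, watching for runaway activity. Disinhibition releases spontaneous activity, so accept only stimulus-locked responses absent from identically treated flies lacking retinal or the driver. A response supports a functional pathway, though not necessarily a direct one. Report the drug-free result too.

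Alternatively, a weak input can depolarize a neuron without admitting much calcium, particularly at the soma. Check the synapse count and its fraction of the partner's total input, then pair stimulation with mild depolarization, using a natural stimulus or slightly raised potassium. An extra increase suggests subthreshold excitation, whereas a dip suggests inhibition, through a parallel interneuron or inhibitory muscarinic receptors. If a dip persists in 1 µM TTX, try mAChR-B knockdown in the partner. Transmission could also depend on state, so match the conditions under which the circuit normally operates.

If imaging stays flat, use whole-cell recording, or voltage imaging if the soma is inaccessible. A short-latency depolarization that survives TTX and is blocked by mecamylamine strongly supports a direct nicotinic connection.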